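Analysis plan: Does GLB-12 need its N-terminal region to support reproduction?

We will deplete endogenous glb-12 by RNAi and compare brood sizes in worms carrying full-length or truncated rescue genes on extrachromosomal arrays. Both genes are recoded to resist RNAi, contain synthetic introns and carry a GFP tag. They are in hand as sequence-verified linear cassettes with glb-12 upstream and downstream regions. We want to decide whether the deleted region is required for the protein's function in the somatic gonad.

Neither recoded gene retains the native glb-12 introns. These flanks drive somatic gonad expression only when native introns are present, and the synthetic ones will not compensate. A failure to rescue could thus be blamed on a protein that was never made in the right tissue.

We will supply the introns separately. Three short products, covering intron 1, introns 2 and 3, and intron 4, will be amplified from genomic DNA and purified. Each mix will contain one rescue cassette at 25 ng/µL, every fragment at 4 ng/µL (within the working range of 2–6 ng/µL), and myo-2p::mCherry at 2.5 ng/µL. The fragments will count toward total DNA when carrier is added.

Because the improvement has not been quantified, we will image at least ten animals from several lines per construct, alongside a full genomic reporter and fragment-free lines. Arrays are mosaic, so mothers will be selected for somatic gonad GFP before their broods are counted.

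We will call the region necessary only if the full-length gene rescues and the truncated gene fails despite comparable expression in that tissue.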